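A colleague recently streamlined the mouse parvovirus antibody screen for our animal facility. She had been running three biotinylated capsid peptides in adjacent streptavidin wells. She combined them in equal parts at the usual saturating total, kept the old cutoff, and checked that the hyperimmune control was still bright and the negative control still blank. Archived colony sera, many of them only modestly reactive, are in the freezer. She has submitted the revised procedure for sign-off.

Hold the sign-off until the combined well has been compared with the three original wells on the archived sera. A hyperimmune control can lose much of its signal and remain bright, while a modest responder turns negative.

Some loss is typical however plentiful the antigen. The suspected reason is that unlike neighbors leave antibodies attached by one arm, so they wash away. Small mixtures work well in some labs and poorly in others, but even three peptides on streptavidin can cost roughly a quarter of positives.

Run both formats with the same conjugate and substrate, including mice that recognize only one peptide. Subtract each serum's peptide-free well, and replace the inherited cutoff with one derived from negative mice on the mixture. Divide each mixed reading by that mouse's highest single reading to obtain retention. The new cutoff divided by typical retention among weak responders shows roughly how strong an original signal must be to survive.

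Approve the change only if independent sera show acceptable sensitivity against both the three wells and the best peptide alone.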